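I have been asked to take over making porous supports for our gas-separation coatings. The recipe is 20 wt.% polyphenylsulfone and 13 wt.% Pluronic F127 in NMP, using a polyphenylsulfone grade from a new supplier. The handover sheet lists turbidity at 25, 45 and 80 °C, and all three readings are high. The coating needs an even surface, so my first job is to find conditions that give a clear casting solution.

Most people would try more heat, but this blend demixes when heated. I should expect two phases from 20 °C until the solvent boils. I will finish dissolving and degassing, chill it sealed to about −16 °C, try an overnight hold, and let it return unheated to 20–25 °C. Cold homogenizes it, and separation restarts slowly enough for prompt casting, provided I never rewarm it. The evidence does not cover different grades, so I will first compare the turbidity of a cycled aliquot with that of an untreated one.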